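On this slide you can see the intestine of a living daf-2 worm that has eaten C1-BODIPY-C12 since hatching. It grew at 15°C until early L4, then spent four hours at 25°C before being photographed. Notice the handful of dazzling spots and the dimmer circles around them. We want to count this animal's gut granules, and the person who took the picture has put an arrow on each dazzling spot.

Those arrows are where we want them. You would have reason to object if this were a freshly formed daf-2 dauer, because then most of the bright objects would be lipid droplets. But look at when the temperature changed. This worm was already an L4, past the point at which it could enter dauer. In such a larva, the dye lights up gut granules strongly and droplets faintly. So we outline the intestine, set our cutoff above the dim circles, and count each bright spot once as a gut granule.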